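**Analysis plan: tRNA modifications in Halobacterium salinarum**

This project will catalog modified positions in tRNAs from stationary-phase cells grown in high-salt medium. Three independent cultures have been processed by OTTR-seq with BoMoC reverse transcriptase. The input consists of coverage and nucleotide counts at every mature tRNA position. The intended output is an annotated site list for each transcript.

High-confidence calls will require misincorporation exceeding 10% at reference G/C or 5% at reference A/U. Each must also be significantly above its base's 75th-percentile rate (Benjamini–Hochberg adjusted p < 0.05). Significant sites falling short of the rate requirement will be reported separately as moderate-confidence.

Two thresholds are needed because apparently unmodified G and C frequently surpass 5% and reach significance at high coverage, even across replicates. As these values are empirical, we will examine log-scale rate distributions by base and raise any threshold that substantial background exceeds.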